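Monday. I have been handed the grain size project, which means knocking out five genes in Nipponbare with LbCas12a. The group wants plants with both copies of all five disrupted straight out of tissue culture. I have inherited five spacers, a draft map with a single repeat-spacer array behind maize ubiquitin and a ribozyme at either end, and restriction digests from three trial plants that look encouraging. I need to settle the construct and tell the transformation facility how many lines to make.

A quick approval of this map would mistake three encouraging plants for evidence that most lines will be complete knockouts. Three plants can only expose gross failure. Cas12a does cut up its own array, but in stable rice a compact array with ribozymes only at its ends can leave most lines incomplete, even with a strong promoter to itself.

So my main job is rebuilding. I will make each guide a hammerhead-crRNA-HDV unit and join the five in tandem by Golden Gate assembly. They get their own maize ubiquitin cassette, and the nuclease gets a separate strong Pol II promoter. I need both the individual ribozymes and the dedicated cassette, since neither alone gives near-complete biallelic editing. The reason is not established, so I cannot judge a design by its parts.

Could I simplify? One U6 promoter driving the whole string is likely to edit badly. If size becomes limiting, I can put the nuclease and an array ending in an extra direct repeat on one transcript, accepting fewer complete knockouts.

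The evidence covers few guide sets in rice cultured at 32 °C, and other labs' results are mixed. I will ask about our incubator temperature and run the draft beside the rebuild, with identical spacers and at least 30 independent lines each.

I will call every site wild type, monoallelic, biallelic or chimeric, backing up the digests with amplicon sequencing. The winner is the construct with the higher observed fraction f of lines biallelic at all five sites.

For any further batch, the facility should make at least ln(0.05)/ln(1-f) lines, rounded up, for a 95% chance of one full knockout. That means five lines if f is 0.5 and 29 if it is 0.1. If the gene list grows, I should expect lower rates, and if one site lags, I will question its guide before its position.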